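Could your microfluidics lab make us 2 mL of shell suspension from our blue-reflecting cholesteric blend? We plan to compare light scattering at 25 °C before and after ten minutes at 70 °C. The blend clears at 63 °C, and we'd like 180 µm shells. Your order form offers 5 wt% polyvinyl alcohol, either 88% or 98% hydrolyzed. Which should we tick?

Your second reading comes after the liquid has been disordered and reordered, so good emulsification isn't the only requirement. The groups that help a stabilizer cling may slip into a disordered liquid and be forced back out later, disrupting the coating.

That account is unconfirmed, but it fits the acetate-rich 88% grade. Shells made with it can endure the heating, then burst within seconds of cooling back through clearing. Your second reading would come from leftover droplets, which you might mistake for a change in shell texture.

Tick 98%, which carries shells through that transition intact. It also removes most of the anchoring change near clearing, which your measurement doesn't need. We'll dissolve the 13–23 kg/mol grade at 90–95 °C and use 5 wt% in both aqueous phases. Before shipping, we'll film a small sample through your full program and count intact shells at each end.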